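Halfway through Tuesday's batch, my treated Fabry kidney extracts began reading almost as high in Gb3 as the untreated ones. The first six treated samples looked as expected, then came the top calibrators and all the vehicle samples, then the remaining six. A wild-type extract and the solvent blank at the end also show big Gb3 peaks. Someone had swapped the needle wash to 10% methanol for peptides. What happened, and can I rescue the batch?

This is almost certainly carryover. Gb3 barely dissolves in 10% methanol, so residue from the top calibrators and vehicle samples contaminated later injections. Your extracts are probably fine.

- Restore your usual wash, or use 1:1 isopropanol:methanol. Prime thoroughly and inject blanks until clean.
- Run a top calibrator followed by a fresh blank, aiming for under 20% of your lowest calibrator's response.
- If peaks persist, flush the column with isopropanol-rich solvent, then check the needle seat and rotor seal.
- Reinject the whole batch with calibrators and QCs, running low to high with blanks between groups. Don't subtract the carryover, since it varies between injections.

Use spare aliquots if available, because the needle may have contaminated the vials. If those six remain high despite clean blanks, re-extract from homogenate.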